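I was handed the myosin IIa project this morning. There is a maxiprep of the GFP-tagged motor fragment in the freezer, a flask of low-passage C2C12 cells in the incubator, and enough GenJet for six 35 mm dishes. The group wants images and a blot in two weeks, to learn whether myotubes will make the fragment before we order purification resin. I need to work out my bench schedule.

My first concern is fusion, because without myotubes a faint band would tell me little about the plasmid. That rules out the manufacturer's routine of transfecting suspended cells, which tends to leave rounded cells and a few weakly expressing tubes. Heavier plating would not fix it, and I cannot simply transfect mature myotubes. I need to treat an attached, almost confluent layer and start differentiation that afternoon.

On Monday evening I will seed 300,000 cells per dish. By Wednesday morning, about 36 hours on, I should have 95% confluence, which I will check before mixing anything.

Each dish needs 2 µg plasmid plus 8 µL GenJet in 200 µL serum-free DMEM, rested for 15 minutes at room temperature. I will aspirate the growth medium, pipette in 200 µL of plain serum-free DMEM, and dot the complexes over it. Keeping those volumes separate lets the complexes form at full strength while still giving me enough to cover the cells.

The dishes then get 20 minutes at 37°C, followed by 2 mL warm growth medium and 3.5 more hours of incubation. I know that interval is usable, though it has not been shown to be best. Next come a PBS rinse and 2 mL of DMEM made up with 2% horse serum, 1 µM insulin and 25 mM HEPES, plus 1% apiece of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. I must change it daily, including the weekend.

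My main harvest falls the following Wednesday, on day 7. Going much longer risks losing the sheet for little extra protein. I will confirm elongation in brightfield, capture five random GFP fields without touching the settings, calculate area times total intensity, and lyse for the Western. Since experience with this procedure extends to just one construct, I will reserve dishes for days 5, 6 and 8.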